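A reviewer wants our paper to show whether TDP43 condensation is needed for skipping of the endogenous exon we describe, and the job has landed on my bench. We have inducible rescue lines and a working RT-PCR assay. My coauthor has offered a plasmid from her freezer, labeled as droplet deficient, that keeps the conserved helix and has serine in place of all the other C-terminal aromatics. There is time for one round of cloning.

I should spend that round on a narrower mutant. Her plasmid changes two things at once: it prevents condensation, and it removes two tryptophans that aid skipping but are unnecessary for droplets. An intact helix cannot make up for them.

Serine at only the disordered region's phenylalanines is enough to stop condensation and should leave splicing largely intact. I will build that, plus a tryptophan-only control, then check condensation and skipping at matched, near-physiological expression. If the phenylalanine version stays diffuse and rescues, it answers the reviewer even if her construct fails.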